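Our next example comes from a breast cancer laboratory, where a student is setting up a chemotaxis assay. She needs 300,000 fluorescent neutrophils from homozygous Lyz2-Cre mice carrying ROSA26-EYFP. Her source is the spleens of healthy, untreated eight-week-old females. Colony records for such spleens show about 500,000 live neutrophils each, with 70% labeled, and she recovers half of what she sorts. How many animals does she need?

You would distrust that 70% if she were harvesting tumors. There, neutrophil labeling can drop to around a fifth even in Cre homozygotes, although reports differ and you would check it in your own model. But her cells come from healthy spleens, the very tissue her records describe, so the usual figure applies.

Multiply 500,000 by 0.7 and then by 0.5, and you get 175,000 cells per animal. Divide 300,000 by that and round up. She takes two mice, confirms the positive fraction at the sorter as usual, and runs her assay.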